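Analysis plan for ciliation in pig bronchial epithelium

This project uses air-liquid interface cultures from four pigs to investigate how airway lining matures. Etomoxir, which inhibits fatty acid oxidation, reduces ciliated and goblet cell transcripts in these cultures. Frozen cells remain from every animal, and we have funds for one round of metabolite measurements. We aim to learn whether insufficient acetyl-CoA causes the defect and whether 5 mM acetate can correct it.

**Design.** Cells from each pig will receive vehicle, etomoxir, acetate, or both in parallel, with equal sodium and pH. Transcripts will be measured on days 0 and 5, with later sampling if vehicle cultures have not yet induced them.

**First analysis.** We will examine acetate alone before interpreting the combination. This concentration can prevent mouse airway differentiation, possibly through feedback on fatty acid oxidation. The same effect here could make a true shortage appear false, even with acetyl-CoA restored. The evidence is narrow and laboratories' findings conflict, so the analyst must establish what happens in pig cells.

**Estimation.** V, I, S, and B will denote mean log expression under vehicle, etomoxir, acetate, and both. We will present the rescued fraction, (B − I)/(V − I), beside the approximate attainable fraction, (S − I)/(V − I). When the latter is close to zero, the rescue will be labeled uninformative.

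**Dose.** Suppression by acetate will trigger a dilution series and a repeat rescue at a dose that permits differentiation. Metabolite funds will be released only then. If no dose both spares differentiation and replenishes acetyl-CoA, we will say so.

**Independent test.** From air lift, separate cultures without etomoxir will receive 2 mM benzenetricarboxylate against SLC25A1 or 60 µM SB204990 against ATP citrate lyase. Both are unvalidated starting doses for limiting cytosolic acetyl-CoA. Around day 10, or once controls mature, we will score mature cells and viability. Histone acetylation will serve to verify depletion, since ACSS2 can maintain supply from acetate. Unchanged ciliation will prompt knockdown or BMS-303141 treatment before a null is recorded.

**Interpretation.** A defect in healthy cultures will be considered compatible with cytosolic shortage. Normal maturation with verified depletion will count against it and direct us toward other outputs, including protein glycosylation. The mitochondrial pool will remain untested.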